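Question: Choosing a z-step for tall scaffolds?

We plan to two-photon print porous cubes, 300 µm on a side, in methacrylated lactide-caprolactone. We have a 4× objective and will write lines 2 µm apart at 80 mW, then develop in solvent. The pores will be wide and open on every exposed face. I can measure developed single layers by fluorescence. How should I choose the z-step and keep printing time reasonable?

Best answer: Trapped resin is the common worry with scaffolds, but your wide, open pores should let it wash out.

Be careful about turning the size of one building unit into a stacking distance. Visible material isn't necessarily strong material, and a structure connected through its flimsiest regions may not survive rinsing. Here those regions are probably the tops and bottoms of the stretched voxels. A step just below your measured layer height would look fine in the slicer and give shrunken, distorted or missing cubes.

For this resin and lens, single-layer height is about five times too generous as a step, and raising power or slowing down won't close the gap. Use single layers only to find exposures that survive. Then:

- Print 100 × 100 × 300 µm blocks at steps of 10–100 µm, keeping your line spacing and substrate.
- Develop them normally and image them from the side.
- Select the largest step that consistently preserves shape and design height, likely around 30 µm.
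- Cut printing time by scanning faster, trying 150 mm/s, and compare a real cube before and after development.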